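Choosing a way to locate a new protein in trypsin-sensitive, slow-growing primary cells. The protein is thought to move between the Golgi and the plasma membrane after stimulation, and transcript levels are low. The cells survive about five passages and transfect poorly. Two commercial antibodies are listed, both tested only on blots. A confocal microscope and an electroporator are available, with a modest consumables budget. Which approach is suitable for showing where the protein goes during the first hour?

I'd use lentivirus to express an mNeonGreen fusion from a modest promoter such as PGK. It works in slow-growing cells without detachment, whereas a knock-in would use up your passages. Tag away from targeting signals, and transduce at first passage, aiming for about 30% positive cells.

Image dim cells on glass at 37°C, before stimulation and then every two minutes for an hour, with a membrane dye, a Golgi marker and unstimulated controls. Cycloheximide helps distinguish movement from new synthesis.

Without virus facilities, electroporate mRNA after lifting cells with EDTA or Accutase, and image the next day.

The antibodies are a gamble at low abundance, but request trial aliquots. If staining disappears on knockdown, confirm endogenous movement in cells fixed at 0, 5, 15, 30 and 60 minutes.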